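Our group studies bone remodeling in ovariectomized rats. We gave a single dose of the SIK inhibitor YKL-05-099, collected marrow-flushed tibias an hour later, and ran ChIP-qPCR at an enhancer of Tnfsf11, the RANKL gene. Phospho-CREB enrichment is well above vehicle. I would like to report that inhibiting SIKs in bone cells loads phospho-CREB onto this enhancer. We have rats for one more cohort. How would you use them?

Use them to learn whether parathyroid hormone (PTH) produced that signal. Although SIKs lie downstream of PTH, this compound can raise the hormone itself, giving a response as large as a PTH injection would. The evidence comes from mice and is mixed, so test it in your rats.

Compare matched vehicles, PTH, your drug and the chemically unrelated SK-124. Follow serum PTH between 30 minutes and 24 hours, covering hours one to three. If SK-124 recruits the coactivator CRTC2 without raising PTH or phospho-CREB, while your drug raises both, your enrichment is probably hormonal.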